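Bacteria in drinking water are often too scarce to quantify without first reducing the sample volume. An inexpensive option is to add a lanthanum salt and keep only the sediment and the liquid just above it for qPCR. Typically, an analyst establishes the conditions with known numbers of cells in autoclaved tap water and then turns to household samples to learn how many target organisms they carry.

Success after autoclaving is no guarantee, since untreated tap water may yield no enrichment whatever. Dissolve sodium bicarbonate to 20 mM (1.68 g/L) before adding 0.2 mM LaCl₃. This greatly improves capture, probably by supplying alkalinity, and setting the pH between 7 and 9 is no substitute. The benefit differs among species and has been tested in few waters, so spike each target into the actual, non-autoclaved supply and measure both phases. The sediment fraction should hold over 60% of the target. A share merely matching its share of the volume indicates failure.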